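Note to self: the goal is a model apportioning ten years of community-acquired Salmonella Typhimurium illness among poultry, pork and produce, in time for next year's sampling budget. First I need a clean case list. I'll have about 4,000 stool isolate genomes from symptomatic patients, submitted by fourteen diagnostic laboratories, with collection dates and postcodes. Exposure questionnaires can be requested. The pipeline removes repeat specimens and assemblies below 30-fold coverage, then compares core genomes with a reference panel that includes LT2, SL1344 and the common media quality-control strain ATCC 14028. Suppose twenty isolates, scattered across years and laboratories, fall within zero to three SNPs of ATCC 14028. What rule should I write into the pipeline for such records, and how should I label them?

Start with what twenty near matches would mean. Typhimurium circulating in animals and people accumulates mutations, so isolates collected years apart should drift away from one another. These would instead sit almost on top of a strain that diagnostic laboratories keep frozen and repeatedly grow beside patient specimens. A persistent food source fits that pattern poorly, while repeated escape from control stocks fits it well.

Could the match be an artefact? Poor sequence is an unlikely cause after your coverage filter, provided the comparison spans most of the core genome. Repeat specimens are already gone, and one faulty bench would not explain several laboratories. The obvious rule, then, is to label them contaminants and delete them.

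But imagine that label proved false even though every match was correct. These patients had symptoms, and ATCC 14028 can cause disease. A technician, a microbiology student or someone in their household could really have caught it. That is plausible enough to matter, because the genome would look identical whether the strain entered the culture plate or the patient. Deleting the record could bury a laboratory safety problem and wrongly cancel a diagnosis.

If the strain can leave a laboratory in a person, must it stop there? Infected people shed it, and waste can reach water, crops and animals. After a brief passage along such a route it might have gained no SNPs at all. Someone with no laboratory connection could then catch it from food, and that is exactly the illness you want to count.

The genomes cannot show whether this happens often. It is a research finding, on limited evidence so far, that this lineage is recovered from livestock, produce and rivers with core genomes indistinguishable from stocks, although its routes there remain uncertain. Automatic exclusion could therefore hide a real source.

I would have the pipeline retain these isolates for attribution with the label "ATCC 14028-like, provisional case, origin unresolved". Ask each submitting laboratory which control it used and when, and request the patients' questionnaires for food, animal and laboratory exposures. A record should leave the case list only if those enquiries indicate contamination or laboratory-acquired infection. I am confident that the match alone justifies neither label, though some of the twenty may prove to deserve one.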